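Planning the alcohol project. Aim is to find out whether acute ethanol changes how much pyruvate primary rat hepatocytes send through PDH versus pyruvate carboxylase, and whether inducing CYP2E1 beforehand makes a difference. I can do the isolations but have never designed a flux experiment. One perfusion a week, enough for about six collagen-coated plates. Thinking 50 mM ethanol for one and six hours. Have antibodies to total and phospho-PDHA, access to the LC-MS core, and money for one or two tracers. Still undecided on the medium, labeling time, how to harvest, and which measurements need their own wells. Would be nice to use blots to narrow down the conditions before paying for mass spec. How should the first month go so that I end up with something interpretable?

I'd use uniformly labeled 13C lactate/pyruvate as the main tracer mix and establish the ethanol effect before adding CYP2E1. I wouldn't drop conditions on blots alone, because phospho-PDHA misses direct NADH inhibition and says nothing about carboxylase, so you need an early LC-MS pilot.

1. Week one is for conditions and blots. Use six-well plates, require at least 85% viability and work the morning after plating. For the assay medium, use serum-free DMEM with 5 mM glucose, 2 mM lactate and 0.2 mM pyruvate, with hormones and rat feeding state fixed. Compare 0 and 50 mM ethanol at one and six hours, using separate plates and an ethanol reservoir to limit evaporation.
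2. Week two is the labeling pilot. Swap in matching labeled medium for the final 10, 30 or 60 minutes, maintaining ethanol and including unlabeled controls. Both lactate and pyruvate need labeling because they exchange rapidly. To harvest, rinse within seconds in cold saline, scrape into 80% methanol on dry ice and store at −80°C.
3. Weeks three and four repeat the best exposure with the shortest labeling time that gives a solid signal. Each condition gets three wells for LC-MS and separate wells for blots and protein. Spent medium covers LDH release, remaining ethanol and the lactate/pyruvate ratio, which should rise. Each rat is one replicate, so you'll eventually need four to six.

Citrate M+2 reports mainly on PDH, while malate and aspartate M+3 report on carboxylase. Correct for natural abundance and pyruvate enrichment, and treat these as relative contributions. The main trap is that ethanol supplies unlabeled acetyl-CoA, lowering citrate M+2 even without PDH inhibition. Your second tracer should therefore be 13C2 ethanol in parallel wells, with a 2 mM unlabeled acetate control to help separate dilution from redox effects.

CYP2E1 can follow in month two. It fades quickly in culture, so induce in vivo and confirm by blot at assay time. It also generates peroxide, which can inhibit PDH by oxidizing cysteines on the E2 subunit, DLAT, even when phospho-PDHA falls and suggests activation. This doesn't necessarily hold everywhere, so check in your hepatocytes by reserving a plate for PDH activity alongside the blots. Isolate mitochondria with fluoride and dichloroacetate to preserve phosphorylation, and leave out DTT, which could erase the inhibition.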